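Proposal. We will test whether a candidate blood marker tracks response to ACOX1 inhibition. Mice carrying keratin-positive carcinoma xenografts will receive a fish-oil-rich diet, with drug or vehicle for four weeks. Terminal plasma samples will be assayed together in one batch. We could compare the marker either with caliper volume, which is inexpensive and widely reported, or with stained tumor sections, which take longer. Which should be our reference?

Review. Assay drift would ordinarily be my first concern, but running one batch answers it. My concern is that one proposed reference adds together several materials while representing only one. Such a figure can remain large after its namesake has mostly gone. Virologists see this when a drug stops HIV particles from forming but viral protein in the culture fluid rises, probably because the assay also picks up a soluble form.

Volume similarly combines living cancer with fluid, necrosis and stroma. A marker that faithfully fell with cancer cell number could correlate poorly with volume, and you would discard it for being right.

Choose the sections. In fish-oil-fed mice, inhibiting ACOX1 can thin out cancer cells without measurably reducing tumor size, seemingly because other contents replace them. Please specify blinded scoring of non-necrotic, pan-keratin-positive cells at three or more levels. Scan each section entirely, since choosing well-preserved fields would discard the effect. Use viable area fraction multiplied by drained tumor weight as the reference, and report volume secondarily.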